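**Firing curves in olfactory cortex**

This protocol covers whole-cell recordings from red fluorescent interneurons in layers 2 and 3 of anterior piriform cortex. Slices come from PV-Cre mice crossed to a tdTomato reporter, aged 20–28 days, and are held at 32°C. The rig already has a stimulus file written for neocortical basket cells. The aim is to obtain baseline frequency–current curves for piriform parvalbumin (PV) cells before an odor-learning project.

1. **Match the line to the region, then keep the fast-spiking protocol.** Borrowed settings fail when a subset transgene marks another cell type in a new area, as with the sparse, adapting, high-resistance G42 cells in piriform cortex. These mice are PV-Cre, whose piriform cells are nearly all PV-positive and are fast-spiking, so the existing file is appropriate.

2. **Sample at 50 kHz.** Half-widths near 0.4 ms need closely spaced points for accurate measurement.

3. **Measure passive properties in 25 pA increments.** Voltage change equals current times resistance, so each increment moves a 75 MΩ cell by about 2 mV.

4. **Depolarize in 50 pA increments until the rate levels off.** These cells usually need several hundred picoamperes to fire and can approach 200 Hz, so stopping early truncates the curve.

5. **Monitor access resistance and bridge balance.** Large currents turn small compensation errors into appreciable voltage errors.

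6. **Plot rate against current and report the curves as piriform PV data.** The label already represents that class, so routine quality checks suffice.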